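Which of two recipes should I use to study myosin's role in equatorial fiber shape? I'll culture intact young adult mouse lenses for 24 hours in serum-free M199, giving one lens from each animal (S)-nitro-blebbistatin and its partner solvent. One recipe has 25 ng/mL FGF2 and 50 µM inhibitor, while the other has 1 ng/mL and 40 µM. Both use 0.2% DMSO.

Best answer: Variation between mice is the usual fear, but pairing the lenses covers it. The real choice is whether to dose generously for insurance. That works only if the surplus does nothing, and signals and inhibitors often keep changing cells beyond the amount that does the intended job.

Both do so here. FGF2 at 25 ng/mL oversuppresses basal protrusions and squeezes tips together, potentially masking a drug response. At 50 µM, nitro-blebbistatin makes fibers look abnormal, and you might credit that damage to myosin inhibition.

Take the second recipe. Although explants need high FGF2 to differentiate, 1 ng/mL keeps intact lenses near normal for a day, and 40 µM inhibitor is enough to work. The margin is narrow and the evidence mostly qualitative, so confirm the toxic concentration yourself. Check that solvent controls resemble freshly fixed lenses, then look for shorter fibers and apically displaced nuclei in the treated ones.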